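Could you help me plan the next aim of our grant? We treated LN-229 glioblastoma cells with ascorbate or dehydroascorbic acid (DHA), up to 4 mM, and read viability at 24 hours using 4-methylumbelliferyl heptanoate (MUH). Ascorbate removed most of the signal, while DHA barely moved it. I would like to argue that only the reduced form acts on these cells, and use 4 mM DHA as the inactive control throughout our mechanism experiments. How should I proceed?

Your argument and your control both depend on DHA doing nothing, and MUH cannot establish that. It reports the combined esterase activity in a well. At your proposed dose, that signal can hold steady in glioblastoma cells while protein staining shows a shortfall approaching half, with lower counts too. The assays generally agree on ascorbate, so your strong response there offers no assurance about DHA. Settle this first.

1. Set up both dose series on two plates, one for 24 hours and one for 48, when a DHA effect may be clearer. Include blanks and untreated wells, seeded to remain in the linear range of each assay. Reserve parallel wells for repeated imaging and counting, beginning before dosing.
2. At harvest, rinse with PBS and give the cells 100 µg/mL MUH in serum-free, phenol-red-free medium for up to an hour at 37 °C. Excite at 355 nm and record at 460 nm.
3. Take that same plate directly through two cold PBS washes and 30 minutes in 10% trichloroacetic acid at 4 °C. Give it four water rinses and let it dry.
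4. Add 0.4% sulforhodamine B (SRB) in 1% acetic acid for 10–30 minutes, wash with 1% acetic acid, and dry again. Release the dye with 10 mM Tris base and measure A520 minus A620.
5. Plot 100 × (treated − blank) / (untreated − blank) for both assays at every dose, alongside the counts.

If SRB and counts decline, drop DHA as an inactive control, use vehicle, and build the aim around why ascorbate is the more potent form. Add a dead-cell stain to learn whether DHA kills or only slows growth. If all three readouts stay level, your control is defensible for those doses and times. That could happen, since the evidence for the discrepancy covers few cell lines. Until you know, write only that MUH showed no change and may overlook an effect of DHA.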